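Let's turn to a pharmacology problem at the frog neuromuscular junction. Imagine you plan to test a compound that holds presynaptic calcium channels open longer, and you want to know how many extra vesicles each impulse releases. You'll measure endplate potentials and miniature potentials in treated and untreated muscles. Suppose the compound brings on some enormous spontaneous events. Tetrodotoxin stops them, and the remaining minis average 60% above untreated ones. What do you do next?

You have learned that the enormous events depend on nerve firing, and tetrodotoxin is the right test for that. You have not learned how many vesicles make up each remaining mini.

Here is why I press the point. In fly larvae overexpressing a gain-of-function calcium channel, junctional minis can stay enlarged after the giant events are abolished. They might contain several vesicles, or they might be truly bigger quanta. Nobody should assume that a drug-treated frog behaves the same way, but your large minis make it a risk worth checking. At any synapse, if minis contain several vesicles, their mean overestimates quantal size. If your single quanta are unchanged, dividing by that mean loses nearly 40% of the count, and could hide the compound's effect.

Start with what you already have, and lay the treated mini histogram over the untreated one. If the enlargement is there, take a few muscles from each condition for a further measurement. It is workable, though it hasn't been shown to give better answers.

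Leave out the tetrodotoxin and reduce calcium until most stimuli produce nothing. Find that concentration by titration in your own preparation. When release is this rare, a success is usually one vesicle. Plot all the amplitudes. You'll see failures around zero, and the first peak above them is your quantal size, q. If you can't make it out, aim for about 80% failures in each condition and collect about 100 successes.

Also take the natural logarithm of trials divided by failures. That gives quantal content without using minis, provided release is Poisson, and only for that calcium concentration.

Now decide. If the peak sits with the enlarged minis, use the textbook ratio and study vesicles or receptors. If there is no peak, give amplitudes and failure rates. If it is normal and below the mean mini, say the minis may be multivesicular, and try dividing your working-calcium response, corrected for nonlinear summation, by q.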